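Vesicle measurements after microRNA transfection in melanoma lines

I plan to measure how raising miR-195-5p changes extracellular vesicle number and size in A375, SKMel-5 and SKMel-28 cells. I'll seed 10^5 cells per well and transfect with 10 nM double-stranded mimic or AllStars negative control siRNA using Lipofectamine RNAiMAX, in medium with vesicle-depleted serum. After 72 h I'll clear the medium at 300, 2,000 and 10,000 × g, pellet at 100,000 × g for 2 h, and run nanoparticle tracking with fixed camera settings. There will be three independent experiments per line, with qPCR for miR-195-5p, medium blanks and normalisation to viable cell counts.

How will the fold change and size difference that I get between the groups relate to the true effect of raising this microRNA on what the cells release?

Both groups receive the same lipid, the same concentration of duplex RNA and the same processing. General effects of transfection are therefore shared, and proportional losses during centrifugation cancel in the ratio. Your blanks address background particles, while the viable cell counts account for wells ending up with different numbers of cells.

The comparison does assume that the control RNA is a fair baseline. To mislead you, AllStars would need a sequence-specific effect on vesicle release that was substantial relative to the effect of the mimic. It is designed to have no mammalian target, and 10 nM is a modest dose at which broad stress responses to a short duplex are unlikely. Any general competition for the silencing machinery also occurs in the mimic wells. Some weak off-target repression is possible, but there is no particular reason to expect it to shift vesicle output appreciably, and it is likely to be small beside the variation between your experiments.

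Calculate blank-corrected particles per viable cell, take the mimic-to-control ratio within each experiment, and summarise the three log ratios separately for each line. Compare modal or median diameters in the same paired way, bearing in mind that a few nanometres is within ordinary tracking variation.

With qPCR confirming the increase, your fold change and size difference should be fair estimates, within replicate error, of what raising miR-195-5p does to the detectable small vesicles released by each line.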